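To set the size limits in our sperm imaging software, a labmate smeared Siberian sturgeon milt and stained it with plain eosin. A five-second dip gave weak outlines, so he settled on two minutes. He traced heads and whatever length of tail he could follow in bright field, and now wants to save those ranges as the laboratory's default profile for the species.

Hold off saving the profile, because it could define swollen heads as normal. Two minutes of eosin enlarges heads in Russian sturgeon, and Diff-Quik also fails to combine faithful heads with clear tails. Spermac shows both in that species.

Remake the slides using its fixative for 5 minutes, followed by 15 minutes of air-drying at 37 °C. Apply A, B and C for 1 minute each, rinsing with tap water every time, then dry and image at 1000×. This may not carry over to Siberian sturgeon, so verify head dimensions against unstained cells before setting limits.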